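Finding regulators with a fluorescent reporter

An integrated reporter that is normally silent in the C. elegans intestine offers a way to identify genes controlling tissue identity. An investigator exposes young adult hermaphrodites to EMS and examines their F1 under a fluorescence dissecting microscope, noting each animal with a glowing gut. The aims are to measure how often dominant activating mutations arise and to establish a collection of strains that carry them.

A frequency calculated directly from glowing animals would probably overstate the recovery of heritable mutations. EMS lesions are fixed after an unpredictable number of replications. Damage delivered in a gamete may become a mutation in the embryo's intestinal lineage alone, leaving nothing for the next generation.

The most useful correction is to expose the parents at about L2, so that fixation can occur during their own germline growth. Hatch bleached eggs overnight without food, feed for about 16–24 hours at 20°C, and confirm the stage before treatment. Although young larvae have few germ cells, delayed fixation makes mutant sibling groups much smaller than that number suggests.

Separate the parents among many plates and inspect their broods repeatedly. Single the fluorescent F1, then determine what proportion of the fertile ones produce fluorescent F2. Report independent heritable lines per treated parent, allowing one line per plate.

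The stage recommendation derives from sparse evidence on suppressors. The proportion that transmits will show how well it holds for a reporter.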